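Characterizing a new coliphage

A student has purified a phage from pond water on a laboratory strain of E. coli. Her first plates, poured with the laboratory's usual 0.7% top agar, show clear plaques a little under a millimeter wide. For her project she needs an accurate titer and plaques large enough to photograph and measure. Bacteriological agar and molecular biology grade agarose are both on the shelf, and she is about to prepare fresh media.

Most people would reach for dilute agarose, since it is purer and sets firmly. Yet at the same low percentage it can give plaques half as wide as agar does, or smaller, and fewer of them, probably because its stronger gel hinders phage movement. The usual recipe has a cost too, as 0.5–0.75% overlays can underestimate titer severalfold.

She should start with 0.3% ordinary agar (3 g per liter of broth) over a 1.5% base. The evidence for this choice is narrow, so she should confirm it by plating one dilution series in 0.2%, 0.3% and 0.5% agar, in duplicate, on three independent occasions. Host density, overlay volume and incubation must stay constant.

Titer equals plaques divided by the product of milliliters plated and dilution. If the log titer stops rising between 0.3% and 0.2%, recovery has plateaued and 0.3% will serve for counting. For photographs, 0.2% can give wider plaques, provided she plates fewer and allows longer setting. She should then keep one recipe for all measurements she intends to compare.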